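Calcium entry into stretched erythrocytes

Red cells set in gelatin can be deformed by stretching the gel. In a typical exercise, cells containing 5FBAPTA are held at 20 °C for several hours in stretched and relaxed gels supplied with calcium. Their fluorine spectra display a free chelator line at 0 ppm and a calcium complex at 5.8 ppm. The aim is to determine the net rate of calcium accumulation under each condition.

These two lines give an incomplete inventory. A further species, thought to be the calcium complex bound to hemoglobin, is broadened beyond recognition at this temperature. Neglecting it loses around one third of the chelated calcium.

The incubation may remain cool, but the measurement must be warm. Free the cells from the gelatin and wash them in calcium-free saline to eliminate external calcium and leaked indicator. Rupture them by freezing and thawing, and obtain a relaxed spectrum at 37 °C. A broad band can then be fitted near 7.3 ppm, provided that baseline correction leaves it intact.

If its area is P, and the free and ordinary bound areas are F and B, chelated calcium equals C(B + P)/(F + B + P). Here C is total chelator per liter of cells, determined by standard addition of the potassium salt. The increase in chelated calcium divided by incubation time gives each gel's net rate.

Support for this interpretation is sparse, so P must be measured afresh. Examining one lysate at both temperatures shows how much the cooler spectrum conceals.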